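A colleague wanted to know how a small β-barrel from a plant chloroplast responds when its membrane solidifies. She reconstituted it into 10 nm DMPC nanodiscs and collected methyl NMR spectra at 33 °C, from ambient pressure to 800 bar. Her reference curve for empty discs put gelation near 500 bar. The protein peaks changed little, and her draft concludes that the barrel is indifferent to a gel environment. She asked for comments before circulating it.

The sample probably never became mostly gel. A disc this small has only about four lipid shells around the barrel, and one embedded protein can postpone gelation by 600–650 bar, much like warming by 10 °C.

Estimate the midpoint in bar as 60 × (T − 25) + 625, with T in °C. At 33 °C this gives about 1100 bar, well beyond her last spectrum.

She should repeat the series at 25 °C, where the estimate falls near 600 bar. Because the offset's size and even its sign depend on the protein, she should record proton spectra of loaded and empty discs every 100 bar, waiting 15 minutes at each step. The sigmoidal inflection in the loaded discs' acyl-chain intensity sets her phase boundary. It should rise on warming and vanish with a low-melting unsaturated lipid.

Even above that boundary, she should claim only that the outer lipids have gelled. Simulations, which lacked the scaffold, suggest that the two shells nearest the protein stay largely disordered.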